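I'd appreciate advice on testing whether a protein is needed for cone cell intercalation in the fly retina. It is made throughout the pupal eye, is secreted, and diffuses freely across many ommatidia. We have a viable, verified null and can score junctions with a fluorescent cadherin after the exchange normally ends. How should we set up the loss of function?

With neighbor exchange, it's worth asking whether removing something everywhere could conceal its influence. That happens with certain adhesion proteins, probably because competing junctions remain balanced, and exposing them takes mosaics scored by which rearranging or surrounding cells are mutant. It requires, however, that the protein stay with its maker, so that adjacent cells can carry different amounts.

Yours spreads freely. Cells in a small mutant clone would be supplied by their neighbors, and could look normal even if the protein were essential.

Use the ordinary whole-animal null. Stage homozygotes and matched controls together, score blind, and compare the fraction of quartets per retina in which the polar and equatorial cells have met. If these agree, report that intercalation can be completed without the protein.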